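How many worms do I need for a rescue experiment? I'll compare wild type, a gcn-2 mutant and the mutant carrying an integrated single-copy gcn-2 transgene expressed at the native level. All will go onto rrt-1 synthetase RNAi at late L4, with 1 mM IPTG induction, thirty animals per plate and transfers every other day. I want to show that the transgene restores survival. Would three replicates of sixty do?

Best answer: Mosaic expression is the usual source of noise in rescue work, but an integrated copy spares you that. What your calculation needs is an effect size, and yours depends on how deeply you cut into an essential function. Protection probably has a finite capacity, and once damage far exceeds it, the expected gap between protected and unprotected animals shrinks towards zero.

With 1 mM induction of rrt-1 RNAi, wild type and gcn-2 mutants can die at the same pace. There would then be no defect to rescue, and a perfectly good transgene would seem useless however many worms you counted.

Tune the RNAi to partial strength first, and settle the numbers afterwards. Pilot the two reference strains at 0.25 mM IPTG, flanked by 0.1 and 1 mM, with plates to match. Keep the dose that takes about 15–20% off wild-type lifespan compared with empty vector. The mutant should then fall short of wild type by only around 10%, so provisionally budget 100–150 worms per group. Use the gap and spread from that pilot to size your independent replicates, and keep induction identical across them.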